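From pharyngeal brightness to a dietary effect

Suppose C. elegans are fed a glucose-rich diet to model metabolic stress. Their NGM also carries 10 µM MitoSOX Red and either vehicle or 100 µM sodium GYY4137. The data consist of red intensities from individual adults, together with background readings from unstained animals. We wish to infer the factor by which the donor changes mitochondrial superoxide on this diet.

As a rough model, write the measured intensity as F = B + kAUS. Here B is background, k covers optics and staining time, A is working probe available, U is mitochondrial uptake, and S is superoxide. Subtracting background and dividing treated (t) by vehicle (v) gives:

(Ft − Bt)/(Fv − Bv) = (At/Av) × (Ut/Uv) × (St/Sv).

Brightness therefore tracks superoxide only when the first two factors equal one. The first is the chief danger, because GYY4137 can quench MitoSOX on shared agar. As At approaches zero, treated worms go dark regardless of S. Unstained animals supply only B, and an oxidant-only control says nothing about At.

To isolate the probe's behavior, remove the worms. Prepare vehicle, donor, dye plus vehicle, and dye plus donor on seeded glucose plates, reproducing the intended mixing order and incubation, and compare color and fluorescence. The unoxidized probe emits weakly, so also read these combinations in buffer with xanthine and xanthine oxidase. Then:

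R = (dye plus donor − donor)/(dye plus vehicle − vehicle).

An R below one, outside replicate variation, disqualifies co-exposure. This check matters because existing evidence is slight and the mechanism unknown.

To make At equal Av, separate the exposures. Rear synchronized L1s to young adulthood at 20°C with donor or vehicle but no dye. After three M9 washes, stain both groups in darkness on identical donor-free plates holding 10 µM MitoSOX by total volume. Because S may drift after withdrawal, stain only until vehicle animals clearly exceed B. Allow one hour of gut clearance on seeded plates lacking both reagents, then quantify the terminal pharyngeal bulb in raw images at fixed settings.

This design follows from reasoning and requires a pilot. Controls exposed briefly to donor before washing should match vehicle, though internalized donor could still interfere. Check U by measuring membrane potential, since depolarization lowers uptake. Finally, regard F close to B as possible probe failure, and corroborate any fall in S with an independent redox readout.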